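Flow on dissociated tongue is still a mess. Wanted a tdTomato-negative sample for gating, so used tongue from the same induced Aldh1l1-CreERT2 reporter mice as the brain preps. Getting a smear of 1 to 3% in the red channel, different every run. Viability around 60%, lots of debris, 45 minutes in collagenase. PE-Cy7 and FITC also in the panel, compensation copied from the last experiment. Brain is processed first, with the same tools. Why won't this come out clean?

Your negative probably contains real tdTomato. Aldh1l1-CreERT2 can recombine in the Schwann cells of tongue nerves, so tongue from an induced reporter mouse isn't a safe negative, though how much of your 1 to 3% they explain is uncertain. With 60% viability, labeled fragments sticking to other cells could turn a small population into a variable smear. Set the gate with Cre-negative tissue, matched to the tissue you're analyzing and processed identically. Uninduced Cre-positive mice are second best because reporters can leak.

Dead cells and autofluorescent muscle debris are the next suspects. Mince finely, try 25 to 30 minutes of digestion at 37°C with about 0.1 mg/mL DNase I, triturate gently, and filter at 40 µm into cold buffer with 2% serum. Aim for over 80% viability. Gate on DAPI-negative singlets, adding DRAQ5 if your panel allows, to separate nucleated cells from debris. Autofluorescence usually falls on a diagonal when you plot red against a neighboring empty channel.

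Brain carryover could also vary between runs, since astrocyte fragments are very bright. Use separate tools and strainers, handle negatives first, and flush the cytometer until a buffer tube is clean. Make fresh single-stain compensation controls too, using brain cells for tdTomato. FITC spills into the red channel, and degraded PE-Cy7 emits like PE, which looks much like tdTomato.

To separate these in one run, prepare Cre-negative and induced tongue with clean tools before touching any brain, and run each with viability dye alone and with the full panel. Red events only in the induced tongue indicate real reporter. A smear in both without antibodies indicates autofluorescence, and one appearing only with antibodies indicates spillover or tandem breakdown. If everything is now clean, carryover was the likely cause.

Before digesting, fix a piece of the induced tongue for sections. Red cells along nerves with Sox10-positive nuclei would confirm Schwann cell labeling even if the flow stays messy, and would matter for any experiment that assumes this driver is astrocyte-specific.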